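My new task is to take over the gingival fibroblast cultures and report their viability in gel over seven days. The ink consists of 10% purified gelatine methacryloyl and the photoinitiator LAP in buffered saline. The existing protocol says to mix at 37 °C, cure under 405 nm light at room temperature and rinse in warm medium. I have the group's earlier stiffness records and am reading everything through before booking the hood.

Warm handling is dangerous when a small toxic comonomer, such as dimethylacrylamide, lingers unreacted in a freshly set gel. That calls for curing and washing at 4 °C. Here the polymerisable groups are all attached to gelatine, so there is no such monomer to guard against. Chilling would offer no clear protection and could stiffen the gels, spoiling comparison with our records.

I will follow the protocol as written, using freshly harvested cells, a room-temperature cure and warm rinses. Then I will assess viability and spreading on days 0, 1 and 7.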